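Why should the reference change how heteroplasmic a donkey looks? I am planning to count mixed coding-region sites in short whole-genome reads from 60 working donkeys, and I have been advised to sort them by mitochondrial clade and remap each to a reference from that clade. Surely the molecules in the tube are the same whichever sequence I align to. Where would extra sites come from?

The molecules are the same, but you count only the reads that the aligner places and the filters retain. Suppose a position has M retained reads carrying the major base and m carrying another. Its minor-base frequency is f = m / (M + m), and you call it mixed when f is at least 0.15.

Aligners favor reads that resemble the reference, so both M and m depend on that choice. Losing genuine reads lowers M, admitting misplaced reads raises m, and either increases f. Deeper sequencing scales both terms and leaves the distortion in place.

In donkeys, the same reads give far more mixed sites against the other clade's reference than against their own. This holds in both directions, despite strict mapping quality. True heteroplasmy cannot change with the reference, so the difference comes from the analysis. Its exact source is unsettled. Divergence may let reads from nuclear copies of mitochondrial DNA surface as minor alleles, or it may cause alignment or calling errors at divergent sites. Both explanations lead to the same procedure, which is to shorten the distance between sample and reference.

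You first need each animal's clade. Map to the standard Clade B sequence, NC_001788, drop duplicates and quality-failed reads, and accept properly paired primary alignments with mapping quality over 30. Call consensuses with base quality of at least 20 and depth of at least 5, then read the clades from a coding-region tree.

Next, change only the reference, remapping Clade A animals to MK982180. Mixed calls fall sharply, fewer positions go missing and the apparent clade difference largely disappears. For consensus quality control, you can then exclude samples above the boxplot upper whisker for mixed or missing sites, setting limits by clade where they differ.

For your 60 donkeys, calculate f from the own-clade alignments and report the coding-region sites that reach 0.15.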